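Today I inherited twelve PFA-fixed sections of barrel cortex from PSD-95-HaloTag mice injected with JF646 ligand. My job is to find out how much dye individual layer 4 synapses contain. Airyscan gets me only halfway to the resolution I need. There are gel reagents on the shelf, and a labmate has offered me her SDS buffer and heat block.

I only need twofold expansion, so I'll decline the SDS. Denaturation could wash out PSD-95 and take my JF646 along.

I'll keep anchoring light (acryloyl-X, 0.033 mg/ml, one hour) and cast 2.7 M acrylamide with 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. The gel then goes straight into pure water for three washes of an hour each. I needn't restrain it with PBS, because unsoftened cortex in this mixture stops near double size.

Some labs see cracking with another recipe, so I'll try one section, inspect it, and compare landmark spacing and total signal.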